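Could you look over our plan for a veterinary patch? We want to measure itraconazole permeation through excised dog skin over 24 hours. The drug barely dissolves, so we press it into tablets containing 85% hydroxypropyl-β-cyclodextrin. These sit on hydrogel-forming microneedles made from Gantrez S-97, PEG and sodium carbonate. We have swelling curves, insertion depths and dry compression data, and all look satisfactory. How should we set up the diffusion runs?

First establish that the needles come out whole after a day under your tablet. Reservoirs rich in this cyclodextrin can make your Gantrez gel leave its tips in skin. Your measurements cannot reveal that, because none exposes the swollen gel to the concentrated solution formed as the tablet dissolves.

1. Make PVA/PVP arrays your leading candidate, since they tolerate such tablets better. Cast an aqueous blend of 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight. Dry it and crosslink at 130 °C for three hours.
2. Mount replicate arrays of each gel in dog skin under the real itraconazole tablet for all 24 hours.
3. Add matched cells with glucose replacing the cyclodextrin. Glucose resembles its subunits but forms no inclusion complexes, so these cells help expose ordinary swelling or peeling damage.
4. After removal, examine each array and its skin site under magnification before wiping. Material in the pores may be polymer, so check it against shortened needles before calling it itraconazole.
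5. For every replicate, calculate percentage tip loss as 100 × needles missing tips / needles originally present.
6. If tips go missing only with cyclodextrin, change the gel. If the glucose cells lose them too, investigate curing, swelling and handling. Compare permeation only among pairings that come out intact.

Don't keep Gantrez just because it swells more, as that need not improve delivery. Dropping the cyclodextrin is also unlikely to help, since your drug needs it to dissolve.

The evidence for this breakage is limited and qualitative, and the mechanism is unproven. Nobody can yet tell you how many tips will detach or when, so let your own dog skin runs decide.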